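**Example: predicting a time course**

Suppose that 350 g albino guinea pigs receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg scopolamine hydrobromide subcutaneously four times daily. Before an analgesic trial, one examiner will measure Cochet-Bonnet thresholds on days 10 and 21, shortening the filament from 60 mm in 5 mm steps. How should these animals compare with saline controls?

A fixed exposure is being sampled at two stages of injury. Constant input does not guarantee a steady trend, because damage and the tissue's response to it can unfold at different speeds.

Extrapolating from the first visit would mislead here. On day 10, expect edema, perhaps ulcers, and very little response to touch, probably owing to acute injury. This resembles lasting denervation and invites a verdict of failure.

By day 21, the direction reverses without any change in dose. Expect blinks at roughly 50 mm, whereas controls need a shorter, stiffer 25–30 mm. Use day 10 for veterinary assessment and day 21 for the pain baseline. Allocate animals once they are hypersensitive, still have dry eye and are largely free of edema and ulcers, then continue both agents through treatment on days 22–35.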